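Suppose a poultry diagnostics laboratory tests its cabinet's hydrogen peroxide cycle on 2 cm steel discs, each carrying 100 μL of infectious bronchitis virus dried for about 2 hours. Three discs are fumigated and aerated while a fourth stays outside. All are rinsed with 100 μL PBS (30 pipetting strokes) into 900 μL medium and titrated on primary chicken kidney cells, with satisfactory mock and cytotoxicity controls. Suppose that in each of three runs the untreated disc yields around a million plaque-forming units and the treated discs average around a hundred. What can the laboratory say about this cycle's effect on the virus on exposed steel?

The laboratory can say that the cycle reproducibly reduces infectious bronchitis virus dried on exposed steel by about 4 log10, or 99.99%, under the conditions tested. Around a hundred plaque-forming units remained recoverable per disc, so this is substantial but incomplete inactivation at this starting load.

The figure comes from comparing treated and untreated discs within each run. A fall from a million to a hundred is ten-thousandfold. Because the untreated disc was also dried, rinsed and titrated, the ordinary losses from those steps are already included in the baseline.

Could uneven drying or recovery have produced the difference, particularly with only one untreated disc per run? Such variation might shift a titre by roughly two- or threefold, or up to about half a log. To explain this result, recovery would have to be thousands of times poorer on just those discs chosen for fumigation, three runs in succession, despite identical rinsing. The untreated discs also gave about a million units every time, which shows that drying and recovery were consistent. Handling variation could move the estimate slightly, but it cannot account for four logs.

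The other controls support the same reading. The mock control shows that the cells did not form plaques without virus, and the cytotoxicity control shows that material rinsed from the discs did not damage the cells and obscure the count. Since the treated discs still gave countable plaques, the reduction is a measured value and does not depend on an assumed detection limit.

The report can therefore state that the hydrogen peroxide cycle, including aeration, achieved an approximately 4 log10 reduction in recoverable infectious virus on exposed steel in each of three runs.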